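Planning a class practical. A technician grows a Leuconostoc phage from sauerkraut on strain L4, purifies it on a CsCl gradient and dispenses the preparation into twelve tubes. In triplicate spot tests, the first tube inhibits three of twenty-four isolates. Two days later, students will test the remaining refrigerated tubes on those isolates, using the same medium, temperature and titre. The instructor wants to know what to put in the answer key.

The key should list the same three isolates, or about 13% of the panel.

Before carrying a host range from one stock to another, ask which bacterium last produced each. Stocks raised on different strains can differ severalfold, with one inhibiting a tenth of a panel and another most of it. Host-dependent methylation is a likely explanation, which is why sequence identity, gradient purification and matching restriction-modification annotations offer no assurance in that situation.

Here, all twelve tubes were filled from a single preparation made on L4. Whatever modifications that strain supplied are shared across the tubes. The technician's result is therefore a sound forecast, and a second propagation host would add nothing to the answer key.

The practical can proceed as usual. Confirm the titre, spot onto fresh lawns, and include L4 as a positive control and buffer as a negative control. Students should score zones as clear, turbid or absent, allowing occasional disagreement over faint ones. They should report the outcome as inhibition by the L4-grown stock, since spotting does not demonstrate replication.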